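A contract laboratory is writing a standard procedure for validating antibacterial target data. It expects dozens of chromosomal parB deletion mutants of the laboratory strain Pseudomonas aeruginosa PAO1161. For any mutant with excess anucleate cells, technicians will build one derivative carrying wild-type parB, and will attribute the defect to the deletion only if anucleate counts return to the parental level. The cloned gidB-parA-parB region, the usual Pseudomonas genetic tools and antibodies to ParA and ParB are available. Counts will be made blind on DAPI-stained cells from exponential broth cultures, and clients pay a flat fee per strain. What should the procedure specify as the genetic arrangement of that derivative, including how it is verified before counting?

The derivative must distinguish a defect caused by the deletion from one caused by a secondary mutation. Because only one is built and full rescue is required, any arrangement that disturbs segregation by itself could wrongly reject a real result.

Plasmid expression is cheapest, but dosage matters here. ParB spreads from parS sites and works in balance with ParA, so an excess can itself produce anucleate cells. An inducible promoter leaves variation between cells, which a normal average on an immunoblot would conceal. Loss of ParB may also destabilise ParA, so both proteins must recover.

A mini-Tn7 insertion fixes copy number, but does not guarantee native expression. The parB gene lies within an operon, and the cloned region may lack some upstream transcriptional input. Inserting the whole region also duplicates parA. Tuning such a construct across dozens of mutants fits poorly with a flat fee.

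Repair at the native locus preserves dosage and operon context, and one suicide construct can serve every deletion its flanks span. Repair would also reverse any polar effect, but polarity is still a consequence of the deletion, which is the attribution requested. Unlinked mutations remain, so the essential comparison survives. A repaired strain could be confused with a parental contaminant, which a silent sequence tag resolves. Blind scoring of exponential cultures already addresses observer bias and growth phase.

Specify markerless restoration of parB at its native locus by allelic exchange, using a silently tagged copy with flanks extended as needed. Before counting, confirm the tagged locus and vector loss by PCR and sequencing, and confirm parental ParA and ParB levels by immunoblotting exponential cultures. This is very likely to give full rescue whenever the deletion is responsible.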